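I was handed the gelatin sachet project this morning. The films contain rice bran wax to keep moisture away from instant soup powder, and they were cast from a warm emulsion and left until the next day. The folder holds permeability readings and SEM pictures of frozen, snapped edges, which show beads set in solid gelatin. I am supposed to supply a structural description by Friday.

Ordinarily I would see those beads and write "evenly dispersed", but that claims more than the pictures show. A metal-coated fracture reveals mostly topography, and a waxy zone can merge into gelatin without a seam. Some wax is inside, but I cannot yet place the rest.

My priority is therefore a batch with Sudan III added to the wax before emulsification, dried on the original schedule. I will cut cross-sections and inspect them at about 200× under differential interference contrast. A plain gelatin film will show me which edge effects are merely optical.

I must look at the bottom as carefully as the top, because upward creaming does not rule out wax underneath. I will also scan several fields on each face by SEM at 1000–2500× for crusts or irregular coatings. The permeability readings can only support the answer.

Colored bands alongside internal beads will mean "partly stratified". Color throughout, with surfaces that agree, will mean "dispersed". Evidence for hidden layers is limited, and gelatin may behave differently, so I will let the sections decide.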